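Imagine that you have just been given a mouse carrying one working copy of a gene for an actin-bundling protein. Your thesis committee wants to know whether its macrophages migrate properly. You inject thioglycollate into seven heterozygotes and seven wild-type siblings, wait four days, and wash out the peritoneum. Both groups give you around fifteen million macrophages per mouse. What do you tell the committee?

Tell them you don't know yet. Think of a museum that admits visitors half as fast, while each visitor stays twice as long. The crowd is unchanged. Slow macrophages may do the same thing. Nobody has proved that mechanism, but a normal count can certainly coexist with defective movement.

So ring the closing bell and see who leaves. On day 4, randomize each genotype to intraperitoneal PBS or 1.25 µg of lipopolysaccharide, from a batch you know lowers wild-type counts. Four hours later, count live macrophages in the lavage. Divide the LPS geometric mean by the PBS geometric mean, and you have retention. Higher retention in heterozygotes suggests poor exit, and you test that with the genotype-by-treatment interaction on log counts.

Then, however that turns out, put macrophages that never saw LPS in transwells, with and without MCP-1, and compare genotypes within each condition. Remember, cells also vanish from lavage by sticking or dying. You may say "altered" when both assays show it, and "normal" only when both confidence intervals fit within equivalence margins you set in advance.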